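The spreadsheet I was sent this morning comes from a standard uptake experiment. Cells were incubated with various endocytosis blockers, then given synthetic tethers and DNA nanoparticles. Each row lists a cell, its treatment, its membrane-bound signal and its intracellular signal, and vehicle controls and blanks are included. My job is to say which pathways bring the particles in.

Since the blockers came first, I have two possible reasons for any missing intracellular signal: fewer particles stuck, or fewer stuck particles entered. Synthetic tethers don't rule out the first. I should be ready for both columns to decrease, and simply sorting by intracellular signal would confuse the two explanations.

I'll subtract the blanks and express each column as a fraction of its vehicle mean. The comparison between those fractions matters most. A much smaller internal fraction points towards an entry defect. Roughly equal reductions leave the pathway unresolved.

Their quotient is only approximate, as extra binding need not bring proportionally more uptake. I'll request vehicle wells with a range of particle doses, graph inside against outside, and look for blockers that land beneath the curve. I'll also ask whether buffers, tether loading and viability matched. Any candidate pathway then needs a different tether, untethered particles and a 4 °C binding test.

Nobody knows how general this binding loss is, so I'll let the membrane column settle that for these cells.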